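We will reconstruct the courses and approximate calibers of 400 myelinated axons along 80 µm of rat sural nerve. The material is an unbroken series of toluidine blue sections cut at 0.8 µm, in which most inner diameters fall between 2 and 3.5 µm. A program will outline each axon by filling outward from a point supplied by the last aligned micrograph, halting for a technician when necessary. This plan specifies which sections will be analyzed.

Taking one section in three is customary for approximate reconstructions, but at these calibers it can add nearly half to the correction count. The supplied point misses narrow interiors so much more frequently that the extra halts exceed those avoided by having fewer images. We will therefore analyze the complete 0.8 µm series, whatever margin an assumed tilt suggests. Because the penalty is not well established across programs, we will also track a representative subset briefly at single, double and triple spacing, and reconsider only if total halts over equal lengths decrease.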